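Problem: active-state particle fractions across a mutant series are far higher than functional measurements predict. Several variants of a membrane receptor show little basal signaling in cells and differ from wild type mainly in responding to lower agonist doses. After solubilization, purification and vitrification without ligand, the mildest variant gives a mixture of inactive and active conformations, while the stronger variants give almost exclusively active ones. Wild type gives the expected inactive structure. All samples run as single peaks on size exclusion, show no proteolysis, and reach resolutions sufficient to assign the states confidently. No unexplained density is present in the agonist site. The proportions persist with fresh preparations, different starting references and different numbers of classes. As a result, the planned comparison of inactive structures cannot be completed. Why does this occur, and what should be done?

The likeliest cause is that the mutations and solubilization both favor activation. The variants' greater agonist sensitivity suggests a smaller energy gap between states. In cells, the membrane keeps them mostly inactive, but extraction removes that restraint, leaving only wild type with enough margin. The trend with mutant strength supports this. Selective loss of inactive particles on grids or during processing is less likely.

1. Add a saturating inverse agonist or inactive-state binder to an existing preparation. Recovery of inactive particles demonstrates a reversible equilibrium. A neutral antagonist may not shift it.
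2. Restore a bilayer using nanodiscs with native-like lipids, including cholesterol if appropriate. Screen with the mildest variant, whose mixture reveals shifts in either direction. If that fails, try detergent-free extraction or vesicles.
3. Replace known inhibitory partners or ions lost in purification, such as sodium for many class A GPCRs.
4. Measure activity or conformation in solution. If the protein is inactive before freezing, re-examine discarded particles and try a support film or faster plunging.
5. If the stronger variants remain active, include the same inactive-state stabilizer from extraction onward for the whole series, including wild type. This permits the comparison, although it may mask subtle differences.

Report the present fractions as evidence of relative activation tendency under these conditions, without equating them to occupancies in cells.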